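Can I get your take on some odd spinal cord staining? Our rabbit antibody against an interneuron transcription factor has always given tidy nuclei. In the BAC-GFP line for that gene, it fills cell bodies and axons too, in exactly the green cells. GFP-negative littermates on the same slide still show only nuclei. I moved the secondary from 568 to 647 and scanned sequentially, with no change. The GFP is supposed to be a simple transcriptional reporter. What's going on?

My best bet is that your antibody is detecting the reporter protein itself, because the signal fills the cells just as soluble GFP does. The 647 result effectively excludes bleed-through, and the littermates show that the antibody still works.

The first suspect is an unadvertised fusion. If GFP was inserted downstream of the start codon, it may carry an N-terminal piece of the transcription factor that includes your epitope but lacks the nuclear localization signal. A couple of dozen residues can be enough, and the construct map may not show them. Amplify the junction from genomic DNA with primers in the 5′ untranslated region and GFP, sequence it, and compare any retained residues with the immunogen. An antibody against a region outside that piece should restore tidy nuclei.

The second is that the serum contains anti-GFP antibodies, which can happen if the immunogen was GFP-tagged. Preabsorbing with excess recombinant GFP overnight at 4°C should remove the fill and spare the nuclei.

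If you also use anti-GFP to boost the green, check that before either of these. A rabbit anti-GFP would explain everything, and a poorly adsorbed secondary can recognize other species. Omit it and image native GFP, and if the fill disappears, switch to chicken anti-GFP with highly cross-adsorbed secondaries.

The quickest way to separate the first two is to stain tissue from an unrelated GFP line, without anti-GFP. Filled cells there mean the serum recognizes GFP, whereas no fill points to something your BAC makes. A GFP western can confirm a fusion as a band above the usual 27 kDa, although a short addition may be hard to resolve. Use embryonic or neonatal cord if expression is stronger then. To confirm recognition, stain cultured cells expressing the fusion alongside plain GFP controls. If there is no fusion, check whether the BAC still expresses the factor itself, since overexpression could spill into the cytoplasm.

The line may still be a perfectly good marker, but don't use this staining to validate it, as the agreement could be circular. Use the second antibody or in situ hybridization against a part of the transcript that the transgene doesn't produce. Failing that, check that an independent cell-type marker overlaps with GFP in carriers as it does with the factor in GFP-negative littermates, counting in both directions.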